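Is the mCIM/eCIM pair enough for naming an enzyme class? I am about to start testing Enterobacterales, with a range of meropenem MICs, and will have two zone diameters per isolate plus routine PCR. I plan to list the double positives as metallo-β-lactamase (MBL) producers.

Zones shrink when bacteria deplete the disk, which weak serine enzymes can manage at this heavy inoculum. Meropenem-susceptible *Citrobacter sedlakii* with extra SED-1 gene copies can also turn eCIM positive without an MBL, for reasons still uncertain. How widely this extends is unsettled.

Negative PCR, low carbapenem MICs and ceftazidime-avibactam susceptibility cannot identify such mimics, because genuine MBLs can share all three. For double positives without an MBL gene, compare imipenem and imipenem-relebactam mCIMs alongside KPC, NDM and negative controls. Recovery suggests serine activity, KPC included. Maintain precautions and sequence unresolved cases before classifying them.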